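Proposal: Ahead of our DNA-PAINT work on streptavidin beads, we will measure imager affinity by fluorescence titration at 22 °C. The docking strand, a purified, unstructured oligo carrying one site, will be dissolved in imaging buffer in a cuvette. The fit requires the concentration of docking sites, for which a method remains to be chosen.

Review: A bulk amount would here stand for the number of sites available to a probe. That substitution can fail when sites must be assembled on a surface and approached there. Streptavidin beads of 1 μm, saturated with linker and then given docking strands, can show hundreds of sites, a thousandfold below capacity, possibly owing to crowding. They call for whole-bead event counting and inversion of a kinetic simulation.

This titration, however, has no surface layer or linker step. Each strand is free in solution with its site exposed, so strand concentration is site concentration. Measure the stock's absorbance at 260 nm against a buffer blank, divide by the oligo's extinction coefficient and the path length, and use that value, corrected for dilution, in the fit.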